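A gel assay for template switching is supposed to count how often a copying enzyme jumps from one template to a chosen second one. You measure products of the right length. But the enzyme also jumps to spare copies of the first template, making products just as long, and your count swells.

Now take tobacco relatives engineered to make taxadiene, a drug precursor. Adding an upstream enzyme seems to raise the yield, but really raises a native compound that leaves the chromatography column at almost the same moment. Both measurements add a stranger to the total because it arrives in the right place.

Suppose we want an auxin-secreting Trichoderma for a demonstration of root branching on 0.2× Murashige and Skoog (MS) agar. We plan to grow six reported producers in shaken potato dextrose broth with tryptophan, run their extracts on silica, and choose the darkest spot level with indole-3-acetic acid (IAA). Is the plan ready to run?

Notice that distance travelled is our only evidence of identity, and anything travelling equally far gets counted. Our spot corresponds to that band or peak, and other fungal metabolites to the strangers. We could pick a winner for making the wrong compound.

There is also something you couldn't deduce from those cases. A strain that makes IAA in broth can make none detectable in dilute MS, despite ample tryptophan, and still branch roots there. Nobody knows which difference between the media matters.

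So revise the plan. Grow every strain in both media, with and without 10 mM tryptophan. Spray the plates with van Urk and Salkowski reagents, one part to three, and heat at 90°C for seven minutes. Keep only spots that share the standard's colour and strengthen with tryptophan. Then give DR5::GUS auxin reporter seedlings each extract for 24 hours, and choose a strain whose MS extract passes all three tests only if it also branches roots on MS agar, since an auxin producer may not.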